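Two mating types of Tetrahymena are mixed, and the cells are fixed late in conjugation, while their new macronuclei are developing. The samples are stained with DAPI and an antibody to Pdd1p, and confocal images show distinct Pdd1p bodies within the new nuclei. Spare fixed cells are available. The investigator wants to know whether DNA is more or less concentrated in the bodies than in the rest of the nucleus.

Images like these arise when a label binds DNA, so each pixel reflects both how much DNA is present and how readily it is labeled.

**Question 1. Why is measuring DAPI alone misleading here?**

The bodies are dim with DAPI, which suggests depletion. Yet an anti-DNA antibody stains them intensely, and fluorescence in situ hybridization (FISH) shows germline-limited DNA collecting there. They probably contain concentrated DNA that binds DAPI poorly. The reason is unknown and no correction factor is established, so any replacement dye must be validated against the antibody.

**Question 2. How should the comparison be made?**

1. Use cells with discrete foci, about 12–14 hours after mixing. Refine this with a short time course, as most bodies vanish by 15–18 hours.
2. Make a sequence-independent antibody to double-stranded DNA the main label. Add anti-Pdd1p from a different host species, and retain DAPI.
3. Adjust antibody concentration and permeabilization until the contrast stabilizes. Bright rims alone may indicate poor penetration.
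4. Define bodies using only Pdd1p in single confocal sections. Fill holes in DAPI-based nuclear masks so that the bodies are retained.
5. For each DNA label, use identical regions to calculate R = (mean body intensity − background) / (mean nucleoplasm intensity − background). Report both values, expecting the antibody's to exceed 1 and DAPI's to fall below 1.

**Question 3. What checks are needed, and what can be claimed?**

The antibody signal should disappear after DNase and survive RNase. Leave out the anti-DNA antibody to detect bleed-through or cross-reaction from the Pdd1p stain. In parallel, perform FISH for a repeated eliminated element, followed by Pdd1p immunostaining. Overlap locates that element without measuring total DNA or establishing excision.

The underlying evidence is qualitative, and this is not a validated assay. Because accessibility and DNA conformation affect antibody binding, R describes relative staining rather than absolute concentration.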